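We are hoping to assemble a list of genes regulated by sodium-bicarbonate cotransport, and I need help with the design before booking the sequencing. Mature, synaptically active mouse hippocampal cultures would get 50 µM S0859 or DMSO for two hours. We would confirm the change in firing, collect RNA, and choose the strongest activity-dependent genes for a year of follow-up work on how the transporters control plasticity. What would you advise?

Change the perturbation before you sequence. In cultures like yours, that dose blocks postsynaptic GABA-A responses within minutes. Losing inhibition can itself alter activity-dependent genes, and DMSO samples cannot tell you which hits arose that way.

Instead, compare cultures lacking the cotransporter NBCe1 with wild-type littermate cultures, preparing both from embryos because the mutants die young. The knockout neurons still respond to the GABA-A agonist isoguvacine.

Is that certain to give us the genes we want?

No. Deletion is a workable independent test, but other isoforms remain, so an empty list would not exclude the transporters. A lower drug dose is no guarantee either, as nobody has established that it avoids the block. To check one, record responses to focal 30 µM isoguvacine, with 1 µM tetrodotoxin, before treatment and through your two-hour exposure. Discard that dose if they fall. If they hold, attribute a drug-responsive gene to transport only when the genetic evidence agrees.

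Book the sequencing for the littermate comparison, and leave out the 50 µM samples.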